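Dear student,

A hasty reader of calcium imaging results might decide that activity spreads less readily in one group of animals. Yet the estimate falls when few neurons are followed in slow frames, so that group may simply have had fewer cells recorded.

Likewise, tall Arabidopsis plants can seem resistant to Verticillium while harbouring plenty of it. Quick development probably connects retained height with heavy colonisation, so selecting on appearance can favour susceptibility. In both fields, individuals get ranked partly by a bystander trait.

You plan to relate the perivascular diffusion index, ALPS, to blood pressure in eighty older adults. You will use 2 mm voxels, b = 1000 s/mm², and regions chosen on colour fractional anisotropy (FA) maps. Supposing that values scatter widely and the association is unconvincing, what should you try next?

Your score has a bystander as well, and when one varies among subjects it shuffles their ranks. Where the imager has neuron count and the breeder maturity, you have left–right crossing fibres. They push some participants upward and could bury a real association.

Choosing purer blue and green will not help, since crossings inflate ALPS while colour and FA look normal. Unlike neuron count, they must first be made visible. Black out voxels whose middle eigenvalue exceeds 1.8 times the smallest, after confirming that this catches known crossings. Redraw 2 × 2 voxel regions outside them, blind to blood pressure. Expect lower and usually tighter values, and report both analyses whether or not an association emerges.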